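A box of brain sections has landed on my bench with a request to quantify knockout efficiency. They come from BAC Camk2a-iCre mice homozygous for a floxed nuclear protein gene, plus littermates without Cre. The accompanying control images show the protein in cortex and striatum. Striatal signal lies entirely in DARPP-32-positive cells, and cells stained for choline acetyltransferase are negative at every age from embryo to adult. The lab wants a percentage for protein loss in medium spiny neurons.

Which cells contribute to the striatal count? That matters with this driver, because it also recombines in most cholinergic interneurons, around 80%. If those cells expressed the protein, I could not assume that they kept it or assign all the missing nuclei to spiny neurons. The error would be greatest for a protein found mainly in the interneurons.

Our control staining settles the question. The positive nuclei belong to DARPP-32 cells, which are the spiny neurons, and the cholinergic cells have none of this protein to lose. Recombination in them cannot alter my count, so there is no reason to breed a reporter cross or adjust the estimate for them.

I can do the standard comparison. I will match sections by anatomical level, apply one detection threshold while blind to genotype, and obtain positive nuclei per square millimeter for each mouse. Percentage loss is 100 × (1 − knockout density / control density). After the routine check that spiny neuron density is comparable, I will report that figure as protein loss in medium spiny neurons.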